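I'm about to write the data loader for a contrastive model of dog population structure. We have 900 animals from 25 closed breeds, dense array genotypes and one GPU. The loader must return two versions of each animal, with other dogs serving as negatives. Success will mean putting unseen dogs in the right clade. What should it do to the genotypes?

Start by asking whether the network will be able to tell where your loader has interfered. When every alteration is signposted, all the other values are guaranteed genuine, and they probably work like a serial number. Reading serial numbers solves the training task while teaching little about who resembles whom.

A missing-genotype code is such a signpost. A loader that only inserts it preserves ancestry information, yet your unseen dogs would suffer something like four times the misclassification you could get by changing alleles. The explanation is untested, but the practical finding is that the type of corruption counts for more than the quantity, and extra masking won't make up the difference.

Have the loader flip first, and treat that as its main job. On each call, for each version, sample a rate uniformly between about 0 and 0.99. Select markers with that probability, replacing 0 and 2 by 1, and 1 by a fair choice of 0 or 2. Pass the network no record of which ones changed, and don't lower the ceiling to look realistic. Then add masking with a second rate from the same range, and return four one-hot channels, including missing.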